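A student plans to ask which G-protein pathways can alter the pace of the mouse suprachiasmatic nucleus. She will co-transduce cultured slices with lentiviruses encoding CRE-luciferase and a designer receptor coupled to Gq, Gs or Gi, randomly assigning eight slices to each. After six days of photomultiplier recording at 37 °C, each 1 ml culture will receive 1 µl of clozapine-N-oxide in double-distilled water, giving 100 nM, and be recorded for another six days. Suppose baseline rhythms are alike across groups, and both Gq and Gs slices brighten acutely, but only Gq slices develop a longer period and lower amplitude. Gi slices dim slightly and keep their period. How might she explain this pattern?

The acute responses fit the known couplings. Gs raises cAMP and Gq raises intracellular calcium, both of which activate CREB and brighten the reporter, while Gi lowers cAMP and dims it.

Could receptor expression or the addition itself have changed the rhythm? The receptors were already present during baseline, when all groups behaved alike. The solvent is water diluting the medium by only 0.1%, and every group receives the same solvent, ligand and handling. None of these explains a change that begins at dosing and appears only in Gq slices.

The telling comparison is with Gs, which also activates CRE yet leaves the period intact. An acute rise in CRE-driven transcription is therefore insufficient to slow the clock.

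She can conclude that, under these conditions, Gq signalling selectively alters the pace and strength of the oscillation. The likeliest explanation is that sustained phospholipase C activity disturbs the daily calcium rhythm that times clock gene transcription and helps coordinate neurons, lengthening the period and lowering the amplitude.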